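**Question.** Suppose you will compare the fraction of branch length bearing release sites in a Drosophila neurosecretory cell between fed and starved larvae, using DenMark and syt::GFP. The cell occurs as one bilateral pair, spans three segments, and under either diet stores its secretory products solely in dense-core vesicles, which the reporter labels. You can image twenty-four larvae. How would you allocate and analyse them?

**Model answer.** A total is being estimated with one label, which undercounts if part of the target exists in a form the label misses. Database screens can overlook the Yersinia gene ail in this way, probably because it differs too much from the reference. In some peptidergic neurons, syt::GFP appears to favour dense-core vesicles, leaving clear-vesicle outputs dim despite bright puncta elsewhere. Finding those takes nsyb::GFP, peptide staining and electron microscopy.

That error needs a second vesicle pool, and this cell has only the labelled one. All the larvae can therefore go to the planned comparison.

Assign twelve to each diet and keep imaging settings constant. Measure blind the fraction of branch length bearing syt::GFP puncta, average the two cells within each animal, and compare diets with the larva as the replicate.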